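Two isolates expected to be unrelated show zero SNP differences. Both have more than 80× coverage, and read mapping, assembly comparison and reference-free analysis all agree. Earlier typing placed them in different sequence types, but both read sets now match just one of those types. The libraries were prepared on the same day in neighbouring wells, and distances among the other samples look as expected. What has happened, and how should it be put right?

Almost certainly, one isolate has been sequenced twice under two names. Different STs cannot have identical genomes, and three analyses agreeing shows that the duplication is already in the read files. The sample that no longer matches its earlier ST is the one you're missing. A simple swap would have left both STs present.

There are three places to look, likeliest first:

- The same DNA or lysate went into both neighbouring wells before indexing. A new library from the correct extract will fix this.
- The duplication happened earlier, through picking from the same plate twice or mislabelling a tube. This needs a new extraction from the original stock.
- One sample's reads were copied or merged under both names. Correct the file handling and regenerate the FASTQs from the run.

Check the files first, because it takes minutes. Compare read names and index pairs with each other and the sample sheet. Shared read names mean duplicated data, whereas separate libraries will have distinct reads and indexes. Then test both stored extracts by PCR and Sanger sequencing of an MLST locus that separates the two STs. If the extracts differ, the error was at library preparation. If they match, it was at extraction or earlier.

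The safest repair is to restreak both isolates from their original stocks, extract from single colonies and make new libraries in separated wells with different indexes. If time matters, start those cultures today while you do the checks. Should they still come back identical, go to the earliest available culture or specimen and review the earlier typing, since either the stock or that record is wrong. Only accept a real match once that is resolved.

Meanwhile, withhold the zero SNP result, remove the suspect genome from your database and correct any report of a link. The rest of the run can stand if the negative control is clean and STs match any previous typing. Log the incident, and add an automatic comparison of expected and observed STs to catch a recurrence.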